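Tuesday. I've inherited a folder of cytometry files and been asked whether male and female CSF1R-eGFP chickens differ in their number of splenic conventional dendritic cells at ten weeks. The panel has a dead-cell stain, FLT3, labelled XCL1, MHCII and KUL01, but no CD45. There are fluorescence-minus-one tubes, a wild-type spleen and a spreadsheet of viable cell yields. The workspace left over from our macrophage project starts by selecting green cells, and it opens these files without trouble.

Can I reuse that workspace? Only if every cDC is green, and that isn't so. Roughly one splenic cDC in five is eGFP-negative or low while having just as much CSF1R on its surface. I would be counting transgene expression along with cell number, and any variation in the former could pass for a difference in the latter. If the old gate was fitted to bright macrophages, it will clip the dimmer green cDCs as well.

So I'll build a new tree with no eGFP gate above the cDCs. I'll take leukocytes generously on scatter, then singlets, then dye-negative cells. I need that last gate because dead cells pick up XCL1 without having XCR1. CD45 would come next if we had stained it.

Then I'll put every live singlet on a plot of FLT3 versus XCL1. The tube lacking XCL1 gives me the XCR1 cutoff, and the bottom of the separate bright cluster gives me the FLT3 cutoff. I can't just take everything FLT3-positive, as the weakly stained cells include macrophage-like cells and a mixed non-green population. My total is the FLT3-high XCR1-positive cluster.

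For each bird, I'll divide those events by its live singlet events and multiply by its viable yield from the spreadsheet.

Only then will I look at eGFP, with the wild-type spleen marking negative. I should see a dark minority, which stays in the count. If I don't, I'll hunt for a leftover gate or an acquisition threshold on eGFP. I also want almost all FLT3-high cells to bind XCL1, and both fractions to be MHCII-high and KUL01-negative. MHCII alone wouldn't settle it, and this panel can't check CD3 or Bu-1.

Could I just scale up the green counts? No, the one-in-five estimate is thinly supported and comes from younger birds. I'll record each bird's own fraction. I'll also state my definition, since other dendritic cell types might have less FLT3.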